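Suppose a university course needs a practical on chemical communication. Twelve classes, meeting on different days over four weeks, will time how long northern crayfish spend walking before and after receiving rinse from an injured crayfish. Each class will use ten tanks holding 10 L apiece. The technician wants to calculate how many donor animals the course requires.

Most people would allow one donor per class, believing that the cue cannot survive freezing. But consider where the material goes.

Five cuts expose ten faces, and flushing each with 10 mL yields 100 mL. A hundredfold dilution makes 10 L, or 500 doses of 20 mL. A class needs ten doses, so nearly everything is discarded. Storage life therefore sets the number killed.

This species' rinse still reduces movement at that dilution after around a month at −20°C. One filtered pool from three donors of both sexes, frozen immediately in daily portions, could thus cover all twelve classes. The saving is testing days minus pooled donors, here nine, less any animals used for checking. Each portion should be used within 3.5 hours of thawing.

Arithmetic cannot guarantee activity, and findings vary from lab to lab. Before term, compare month-old rinse and fresh rinse, both diluted a hundredfold, with water, scoring movement against each animal's baseline. Teach with frozen portions if they match fresh rinse and surpass water. Otherwise, keep preparing it fresh.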